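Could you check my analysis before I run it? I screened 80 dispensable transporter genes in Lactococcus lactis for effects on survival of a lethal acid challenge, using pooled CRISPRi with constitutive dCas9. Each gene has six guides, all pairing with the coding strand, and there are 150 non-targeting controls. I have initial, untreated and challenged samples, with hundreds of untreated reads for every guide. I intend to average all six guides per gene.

Go ahead and average them. Separate scoring matters when a library covers both strands, especially where strong guides against dosage-sensitive genes drop out and only mild template-strand guides remain to show a phenotype. Your guides all have the strongly repressing orientation, and all are well represented.

Convert reads to frequencies, calculate log2(challenged/untreated), and take each gene's mean. Obtain Z by subtracting the control mean and dividing by the control standard deviation. Then compare each set of six with the controls using a Mann-Whitney test, and correct for the 80 comparisons.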